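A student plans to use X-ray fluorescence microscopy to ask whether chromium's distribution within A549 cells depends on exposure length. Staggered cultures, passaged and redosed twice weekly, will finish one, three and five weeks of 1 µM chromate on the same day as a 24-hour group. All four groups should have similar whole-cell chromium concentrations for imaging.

Will 1 µM suit every group?

No. All three long exposures will sit near a third of the 24-hour concentration.

Won't repeated dosing produce buildup by week five?

The level stays flat. If growth is diluting the metal, it does so even with counts at about half of normal.

How should she dose the short group?

She should first measure both levels in a two-week pilot, then try 1 µM × chronic / acute, around 0.35 µM. After measuring chromium at doses bracketing that prediction, she should image cells given the interpolated match.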